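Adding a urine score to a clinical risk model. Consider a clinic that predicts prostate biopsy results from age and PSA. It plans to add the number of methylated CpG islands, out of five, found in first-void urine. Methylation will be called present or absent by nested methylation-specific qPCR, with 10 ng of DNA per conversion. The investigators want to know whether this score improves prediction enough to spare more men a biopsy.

The model can only use the information that the assays capture. With one assay per island, it is tempting to read a negative result as a statement about the whole island. In low-input urine DNA, however, assays on different regions and strands of one island often detect substantially different patients. A single assay therefore leaves some men with cancer scored as zero for an island that a second assay would detect, and regression cannot recover the missing signal.

Build the score as follows.

1. For each island, design one forward-strand and one reverse-strand assay on different regions, with outer primers under 200 bp apart. Run both on every sample.

2. Score the island as 1 if either assay amplifies and 0 if neither does. Keep the stronger signal as its recorded measurement.

3. Add the five island scores. The total runs from 0 to 5, because an island with two positive assays still counts once.

4. Allow for extra positives among biopsy-negative men. Relative to its more sensitive assay, an island gains a few to about 25 percentage points of sensitivity and loses up to about 20 points of specificity, usually much less. Some of the added biopsy-negative men may have missed cancers, but keep them as controls in the analysis.

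5. Fit one logistic model with age and PSA, and another with age, PSA and the island total. Use cross-validation so that each is judged on men it was not fitted to.

The gain usually exceeds the loss for an individual island. How much a whole panel benefits is unsettled, so the per-island gain should not be entered as a forecast for the model.

Give the clinic the comparison based on ten assays scored as five islands, reporting the biopsies each model spares at the same cancer detection rate.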